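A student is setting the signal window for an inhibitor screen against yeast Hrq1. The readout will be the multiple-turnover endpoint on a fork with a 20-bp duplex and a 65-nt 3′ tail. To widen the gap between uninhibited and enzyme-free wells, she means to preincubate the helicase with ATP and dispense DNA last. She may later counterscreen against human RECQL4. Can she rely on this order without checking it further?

**1. Can she count on more unwinding from Hrq1?**

Yes. The gain is established on this fork for both monomer and oligomers. She can expect around double the product obtained by loading DNA and starting with ATP, a habit that would cost her much of the window. Some fork will stay paired, so uninhibited wells, rather than fully melted DNA, define full activity.

**2. How should she assemble the wells?**

She should give Hrq1 5 min at 37 °C with ATP and MgCl2, then dispense fork, reaching 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM DNA. The window is the uninhibited plateau signal minus the enzyme-free signal, quoted together with the order of addition.

**3. Does that assurance cover the counterscreen?**

No. Whether RECQL4 responds this way is an open question. She needs parallel wells in both orders, sharing one protein batch, final concentrations, and preincubation time and temperature. She should go ahead with ATP first for Hrq1, and adopt it for RECQL4 only if it raises that enzyme's plateau.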